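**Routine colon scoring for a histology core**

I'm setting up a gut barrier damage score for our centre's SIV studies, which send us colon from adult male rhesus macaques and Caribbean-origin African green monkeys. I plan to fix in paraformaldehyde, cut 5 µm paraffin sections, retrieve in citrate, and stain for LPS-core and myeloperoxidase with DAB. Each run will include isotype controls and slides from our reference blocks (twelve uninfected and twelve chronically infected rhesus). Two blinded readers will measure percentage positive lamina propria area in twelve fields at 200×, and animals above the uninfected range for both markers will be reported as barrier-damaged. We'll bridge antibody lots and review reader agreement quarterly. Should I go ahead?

Brown area in a DAB section can come from bound antibody, endogenous peroxidase or pigment in colonic macrophages. The latter two would also appear on the isotype slides, so the planned controls should expose them. Luminal bacteria dragged across a section could add genuine LPS staining, but restricting measurement to lamina propria and requiring raised myeloperoxidase reduce that risk. Reference slides and lot bridging cover technical drift.

What remains is whether the same stained area means the same thing in both species. Myeloperoxidase area depends on resident neutrophil numbers, their enzyme content and how well the antibody recognises that species' protein. LPS-core is bacterial, so host cross-reactivity matters less, but its signal depends on which organisms live in the gut and how quickly their products are cleared. Any of these could differ between healthy rhesus and healthy green monkeys, yet all twenty-four reference animals are rhesus.

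An undamaged green monkey could therefore exceed the cutoffs through a higher baseline, while a damaged one could remain below them through a lower baseline or weaker staining. The second error would be especially easy to accept. African green monkeys are natural SIV hosts that generally preserve their gut barrier, so an insensitive assay would give exactly the expected answer. Neither isotype slides nor infected rhesus blocks would reveal this, and requiring both markers means that one weak stain is enough to hide damage.

I would go ahead for rhesus, with two additions before classifying green monkeys. Establish their own range from identically processed colon of uninfected, adult male, Caribbean-origin animals, and include green monkey colon with known mucosal injury to confirm that both stains detect damage. I am confident that the rhesus cutoffs carry a misclassification risk until checked, although its direction and size are uncertain.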